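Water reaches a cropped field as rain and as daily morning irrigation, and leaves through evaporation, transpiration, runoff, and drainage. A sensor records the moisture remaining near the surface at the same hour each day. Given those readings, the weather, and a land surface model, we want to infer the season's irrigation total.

Losses can depend on timing, so write mean observed moisture as θ(I, pulsed), where I is the true total. A constant-rate fit finds Î satisfying θ(Î, constant) = θ(I, pulsed). Linearizing with S = Δθ/ΔI gives

Î − I ≈ [θ(I, pulsed) − θ(I, constant)]/S.

Pulses can leave soil systematically wetter, making this positive. Merely 0.01 cm³/cm³ can add 20%, and totals can swell by half without spoiling correlation. Fitting with the actual watering hours makes the numerator vanish, so use them. Because results differ among labs, evaluate both terms and S in your own model.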